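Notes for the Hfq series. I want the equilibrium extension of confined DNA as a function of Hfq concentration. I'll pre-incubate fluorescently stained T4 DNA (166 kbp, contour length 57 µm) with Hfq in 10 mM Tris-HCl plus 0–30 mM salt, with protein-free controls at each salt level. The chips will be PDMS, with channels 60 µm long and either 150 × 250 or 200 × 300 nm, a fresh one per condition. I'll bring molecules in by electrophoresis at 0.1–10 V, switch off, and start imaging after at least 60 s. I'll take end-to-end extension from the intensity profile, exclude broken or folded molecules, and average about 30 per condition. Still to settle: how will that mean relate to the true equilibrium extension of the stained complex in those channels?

A freshly loaded molecule differs from an equilibrated one because entry into the channel can stretch or compress it. What matters is how much deformation survives the wait. For T4 DNA in channels of these dimensions, the longest relaxation time is roughly several seconds to the order of ten seconds. Taking ten seconds, even a 50% initial deformation falls to about 0.1% after a minute. Leaving a 5% error would require a relaxation time of about 25 seconds, and most molecules will be imaged later than the minimum wait.

The protein-free controls would not cancel any additional slowing caused by Hfq, which can bridge DNA segments. However, binding is established during pre-incubation, added protein should increase drag only modestly, and reversible contacts can rearrange. A lasting memory of loading would require long-lived bridges, which are most plausible in strongly condensed complexes. Nothing given suggests such trapping across the series, and comparing early and late frames at the highest Hfq concentration would reveal continuing relaxation.

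The retained molecules also differ from the full loaded population. Excluding fragments and entry hairpins is appropriate, since both shorten the apparent extension for reasons unrelated to the equilibrium of an intact chain. Bias would arise if compact intact complexes were routinely rejected, but total fluorescence helps distinguish them from fragments, and hairpins usually show an intensity step. Staining and channel size do affect extension, but both are part of the quantity being sought.

The mean should therefore be a good estimate of the equilibrium extension of the stained complex for each channel size, salt level and Hfq concentration, without an appreciable loading offset. If the spread between molecules is roughly 10–20%, averaging 30 gives a standard error of about 2–4%. Fully condensed molecules approaching the optical resolution will yield only an upper limit on size.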